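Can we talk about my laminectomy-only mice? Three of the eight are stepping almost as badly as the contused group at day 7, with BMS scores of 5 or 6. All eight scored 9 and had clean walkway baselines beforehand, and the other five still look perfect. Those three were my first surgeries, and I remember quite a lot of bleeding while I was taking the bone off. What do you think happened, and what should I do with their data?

Those three most likely sustained a cord injury during the laminectomy, from instrument pressure, or from a haematoma or disrupted blood supply. That happens easily in first surgeries, and shams should be at or near 9 by day 7.

- Check bladders, wounds and weight today, and involve the vet to exclude pain or infection.
- Keep scoring them blind, then examine the cords histologically for confirmation.
- Apply any existing exclusion rule. Otherwise, show the analysis with and without them, declaring the exclusion as post hoc. Don't move them into the contused group, and add shams if five is too few.

Before the next batch, practise on cadavers, keep the tips parallel to the cord, and control bleeding with gelatin sponge without pressing. Randomise surgery order and set a day 1 BMS cutoff beforehand.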